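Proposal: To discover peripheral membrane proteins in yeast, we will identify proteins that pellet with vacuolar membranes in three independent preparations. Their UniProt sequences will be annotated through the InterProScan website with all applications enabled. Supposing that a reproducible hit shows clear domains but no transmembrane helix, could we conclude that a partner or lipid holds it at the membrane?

Review: The inference depends on something being absent from a report about a previously indexed sequence. Such reports may be assembled from saved results, so one section can be sound while another was never calculated. Clear domains would therefore say nothing about whether helices had been sought. An integral protein could be labelled peripheral, prompting a search for a tether it doesn't need.

There is precedent from around 2013, when the website could silently skip helices for exact UniProt matches but show them once a residue was altered. Saved results probably lacked TMHMM, reportedly on licensing grounds. The version you use may or may not do this.

As written, the hit's status would be undetermined. Add direct TMHMM and SignalP runs on each original sequence, and confirm that its termini are complete. Only hits that still lack an anchor should be put forward as candidate peripheral proteins.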